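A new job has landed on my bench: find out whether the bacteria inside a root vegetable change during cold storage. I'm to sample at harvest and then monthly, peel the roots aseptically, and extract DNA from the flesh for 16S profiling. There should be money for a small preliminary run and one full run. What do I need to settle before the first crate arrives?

Plastids and mitochondria carry rRNA genes that bacterial 16S primers amplify, and peeled flesh contains both. If they take over my one full run, filtering them out won't bring back the bacteria I failed to read.

I can't rely on primer choice alone. Chloroplast-discriminating V5–V7 primers plus size selection leave olive almost free of host reads, yet tomato galls stay above 90%. My vegetable could land at either end, so I need actual sequence. I'll amplify three extracts and a blank with 799F/1193R, cut out the bacterial band and tally the reads by origin. With few host reads, I can stop optimizing there.

With many, I'll order a blocking oligo for each organelle in the tally. I need an exact match to this crop, a poor match to bacteria and a C3 spacer on the 3′ end so that the oligo can't prime. A site inside the amplicon is allowed.

The blockers belong in the first PCR, which will be 25 µL with a high-fidelity enzyme, 25 ng of DNA and each primer at 0.2 µM. I'll pencil in a five- to tenfold excess over primer and vary it along with annealing temperature. Beads, size selection and indexing come afterward.

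Other labs' experience ranges from strong enrichment to next to none, so I'll reserve some preliminary money for paired blocked and unblocked libraries. The bacterial share must go up, with no taxa dropping out repeatedly at matched bacterial depth. Otherwise I can buy more depth, or see whether a redesign or a peptide nucleic acid clamp helps.

My minimum reads per sample will be the bacterial depth where rarefaction flattens divided by my worst bacterial fraction. Every month must get the same protocol, so I'll freeze the extracts and hold the main library preparation until the pilot is read.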